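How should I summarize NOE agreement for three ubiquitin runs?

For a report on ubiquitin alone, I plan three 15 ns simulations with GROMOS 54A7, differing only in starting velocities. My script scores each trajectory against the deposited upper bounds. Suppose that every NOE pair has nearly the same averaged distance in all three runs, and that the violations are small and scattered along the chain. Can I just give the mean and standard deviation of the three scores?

Best answer: Yes, that summary suits the case you describe.

Averaging separate scores misleads when the runs settle into different conformations. An NOE reflects the whole ensemble and gives extra weight to close approaches. A proton pair that is close in one run and distant in another can therefore satisfy its bound overall, while the second run, taken alone, is charged with a violation. In that situation you would combine the frames before scoring and see how much the separate scores had exaggerated the disagreement.

You are supposing that each pair has almost the same averaged distance in every run. Combining the frames would return that distance again, so the pooled score would match what your script gives already. With only small, scattered violations, no single residue calls for special inspection either.

For each run, calculate R = ⟨r^−3⟩^(−1/3) from each proton–proton distance r, add up max(0, R − upper bound), and divide by the number of reported NOEs. Put the mean and standard deviation of those three scores in your report.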